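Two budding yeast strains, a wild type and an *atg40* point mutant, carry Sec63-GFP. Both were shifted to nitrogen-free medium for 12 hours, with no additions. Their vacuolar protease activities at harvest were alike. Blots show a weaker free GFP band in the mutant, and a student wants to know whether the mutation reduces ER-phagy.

Let D be the fraction of reporter delivered to the vacuole, and P the fraction of that material cleaved. Then free GFP / (free GFP + full-length protein) is approximately D × P.

Comparing lanes therefore compares delivery whenever P is similar. That condition can fail when DTT is ranked against starvation, because DTT can inhibit vacuolar proteolysis. Here both strains were simply starved and their protease activities match, so P cancels.

Calculate the usual cleavage fraction and compare it across independent cultures. A reproducibly lower value in the mutant supports reduced ER-phagy.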